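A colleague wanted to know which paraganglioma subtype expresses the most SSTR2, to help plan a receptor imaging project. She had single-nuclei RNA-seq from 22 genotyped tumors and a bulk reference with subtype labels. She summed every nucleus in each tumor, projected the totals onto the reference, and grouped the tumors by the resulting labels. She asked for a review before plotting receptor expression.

The labels need rebuilding before the receptor comparison. Summing everything seems to imitate bulk tissue, but tissue pieces, nuclear recovery and RNA content all differ. Abundant normal cells can drag a tumor into the wrong subtype, taking its SSTR2 value along.

Identify neoplastic nuclei by markers and inferred copy number, and sum only their raw counts. Leave out stromal, immune, adjacent normal and sustentacular cells. Keep the original totals for comparison.

Quantile-normalize each set to the log-scale reference, then subtract each gene's mean departure from the reference expectation for the tumors' genotypes. Center the reference's clustering genes as it did, project into its fixed embedding, and take labels from neighbors. Where calls conflict, prefer the neoplastic one and see which normal cells were plentiful. Resample tumors with few neoplastic nuclei, and omit unstable calls from the plot.

Other labs report mixed results with this approach, so test both versions against any matched bulk samples. Then compare SSTR2 across the revised groups.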